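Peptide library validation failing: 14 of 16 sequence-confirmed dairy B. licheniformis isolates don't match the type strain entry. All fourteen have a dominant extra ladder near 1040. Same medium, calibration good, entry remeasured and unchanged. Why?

Most likely your isolates are making lichenysin and your reference isn't. The type strain, DSM 13, can show no detectable lichenysin even though it carries the gene cluster, so remeasuring it won't fix the entry. Lichenysin is the surfactin-like lipopeptide of B. licheniformis, and its homologues form a ladder with 14 Da spacing in just that region. Production varies widely between strains, and a dominant ladder can spoil a match both by adding peaks and by suppressing others. With identity, medium, calibration and the entry already checked, 14 failures out of 16 suggests that your single reference doesn't represent the species.

The quickest check is in your existing spectra. Look for sodiated lichenysin near m/z 1029.7, 1043.7 and 1057.7, often with protonated forms 22 Da lower and potassium adducts 16 Da higher. These should be weak or absent in the type strain and the two isolates that pass. Then exclude roughly m/z 990 to 1120 from both queries and reference, and rescore. If the matches recover, the ladder explains the failures. If they don't, and the reference peaks are faint or missing, suspect ion suppression and try washed cells or a younger culture. Also try masking the lichenicidins near 3021 and 3250, which can dominate the type strain's spectrum but be weak in other strains.

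To confirm the ladder's assignment, run MS/MS on the strongest peak from one or two isolates beside a surfactin standard. Corresponding surfactins are only about 1 Da heavier, so use reflector mode and read the monoisotopic peaks. PCR for the lichenysin genes won't help much, because the type strain and weak producers carry them too.

The lasting fix is to broaden the library. Keep the type strain, annotated only with the products you detect, and add three to five dairy isolates spanning strong and weak production, each from three independent cultures harvested at a fixed age. Run one confirmed producer as the lichenysin control in each batch. Validate on isolates that you didn't use to build the entries, and include B. subtilis and B. pumilus to check that their lipopeptides don't cause false matches. Choose known producers for that, since B. subtilis 168 makes no surfactin and the B. pumilus type strain can lack pumilacidin.

If the goal is species identification, leave the ladder masked or fall back on ordinary protein profiles at 2 to 20 kDa, and record lichenysin as a separate strain trait.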